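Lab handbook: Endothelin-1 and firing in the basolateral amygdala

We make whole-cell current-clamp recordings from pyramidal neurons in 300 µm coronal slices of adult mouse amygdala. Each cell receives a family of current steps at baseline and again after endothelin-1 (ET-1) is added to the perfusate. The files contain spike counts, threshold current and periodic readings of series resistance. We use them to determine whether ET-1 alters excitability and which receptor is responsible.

These recordings come from neurons surrounded by vessels that can still contract. The usual approach of applying 10–100 nM peptide to ensure penetration overshoots by roughly 50–500 times. From 1 nM upward, ET-1 constricts vessels, recordings destabilize, probably through tissue movement, and spikes vanish. Such silence cannot be read as neuronal receptor signaling, so staying below the vascular threshold matters most.

1. Dilute the stock serially to 100 nM. Add 25, 50 or 100 µL per 50 mL of bath solution for 50, 100 or 200 pM. The intermediate dilution keeps volumes easy to pipette.
2. Image a large vessel near the recording site before and during each dose, because traces alone cannot reveal constriction. Use a fresh slice each time to avoid carryover. Reduce the dose if the vessel narrows or the tissue shifts.
3. Select the highest dose that leaves vessels unchanged and holds series resistance within 15% of baseline for 30 minutes. Expect about 200 pM. Never enter the vasoactive range for a bigger effect, since the extra inhibition may be artifact.
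4. Measure firing frequency and threshold current using 500 ms steps from 0 to 500 pA, with time-matched vehicle controls to account for drift. Expect a partial reduction, with enough current still evoking spikes.
5. Test receptor dependence at the same dose by antagonism or knockdown, with ETB as the leading candidate. Include antagonist alone, because the ETB blocker BQ-788 can itself increase firing at 2 nM.

Repeat any nanomolar silencing experiment at 200 pM or less. Vehicle cannot exclude the artifact because it constricts nothing, and antagonist protection cannot because vascular receptors are blocked too.

These limits rest on sparse evidence, and the range between 200 pM and 1 nM is uncharacterized. Repeat steps 2 and 3 for each new preparation.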